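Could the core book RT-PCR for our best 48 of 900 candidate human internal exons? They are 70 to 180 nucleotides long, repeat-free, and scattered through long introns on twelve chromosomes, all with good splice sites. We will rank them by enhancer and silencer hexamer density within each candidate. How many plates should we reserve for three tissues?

Before we count plates, note that your ranking compares sites from many surroundings without measuring those surroundings. A reading taken that way mixes what is special to the site with what is common to its region. Pseudo-exons in uniformly favorable sequence will take up wells, while real exons in less favorable sequence miss the list.

Real exons differ from their own introns and most pseudo-exons don't, so score that difference, especially for silencers. Trim 3 nucleotides from each exon end. Take 100 intronic nucleotides per side, skipping the 20 before and the 6 after the exon. For each motif list, find the fraction of positions covered in the exon, De, and the pooled flanks, Di, and calculate (De − Di) / max(De, Di). Send us 48 with positive enhancer and negative silencer scores, and we'll book two 96-well plates per replicate.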